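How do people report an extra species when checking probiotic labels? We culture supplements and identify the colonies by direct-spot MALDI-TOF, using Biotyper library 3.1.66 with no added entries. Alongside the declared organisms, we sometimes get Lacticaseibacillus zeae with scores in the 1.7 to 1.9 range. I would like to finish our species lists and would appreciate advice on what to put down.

Best answer: Reporting undeclared L. zeae would probably blame the manufacturer for an organism that isn't there. Under your conditions, those colonies are most likely L. rhamnosus. Substituting the closer relative, L. casei, is also unsafe, because plentiful reference spectra don't stop L. rhamnosus from matching the wrong species. Screen with an L. rhamnosus-specific PCR first, checking that it detects a known strain and rejects L. zeae, L. casei and L. paracasei. This advice has a narrow evidence base, so corroborate positives, for example by 16S sequencing, before listing them.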